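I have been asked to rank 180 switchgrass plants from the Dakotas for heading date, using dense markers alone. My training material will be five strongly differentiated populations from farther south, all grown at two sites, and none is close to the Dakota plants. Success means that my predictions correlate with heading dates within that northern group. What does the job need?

My reflex is to put ancestry into genomic BLUP as a fixed effect and run random folds. But those folds leave every test plant's population in training, where the models nearly tie. My Dakota plants have no such representation. In that situation, a population factor typically takes about 0.05 off the within-population correlation. Principal components usually do little, but occasionally take off 0.4.

So I'll remove site and block effects while keeping genetic differences among populations. I mustn't centre each population, since that would effectively bring the factor back. Then I'll build one relationship matrix covering training and Dakota plants, and fix only the intercept. That sacrifices about 0.02 at most, though accuracy itself could still be poor.

Findings vary from lab to lab, so I need my own check. I'll hold out each southern population whole and compare the intercept, factor and component models on identical plants, with paired intervals, noting the worst loss alongside the mean. Unless an ancestry term wins consistently, I'll submit the intercept-only ranking.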